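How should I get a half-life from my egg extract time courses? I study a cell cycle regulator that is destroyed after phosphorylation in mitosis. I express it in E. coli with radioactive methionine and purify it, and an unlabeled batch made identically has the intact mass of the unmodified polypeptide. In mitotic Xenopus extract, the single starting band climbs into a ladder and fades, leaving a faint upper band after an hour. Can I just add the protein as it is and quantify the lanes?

Yes, you can. The preparation needs extra attention when a substrate is translated in reticulocyte lysate, whose kinases may phosphorylate it before the assay starts. For a protein protected by hyperphosphorylation, that can enlarge the surviving pool, and you would compare untreated material with a portion treated with bead-bound alkaline phosphatase. Your protein never meets that lysate, and its mass shows that it starts unmodified. There are no phosphates to strip, so proceed normally.

1. Thaw the extract on ice and keep calcium and EGTA the same in every reaction. Even calcium too low to trigger cyclin B destruction can speed the loss of a substrate.
2. Set up mitotic extract, interphase extract, and mitotic extract with a proteasome inhibitor. The controls test whether loss depends on mitosis and on the proteasome.
3. Mix 2 µL of protein with 18 µL of each extract at 25°C, using equal radioactivity.
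4. Transfer 2 µL into SDS sample buffer immediately, then at intervals for about an hour.
5. Run the gels and image within the detector's linear range. Subtract background and add up all the phosphorylated and unphosphorylated forms in each lane. Following only the bottom band would count a mobility shift as destruction.
6. Divide each total by the total at time zero. If the curve decays smoothly to a plateau, fit F(t) = P + (1 − P)exp(−kt). The degradable fraction is 1 − P, and its half-life is ln(2)/k. If there is a clear lag, report the observed time to half of the total loss instead.
7. Repeat with independent extracts, and report both the rate and the final level.

To confirm that the ladder reflects phosphorylation, immunoprecipitate the protein and treat it with lambda phosphatase. If the ladder collapses, those phosphates were added in the extract, and the upper band belongs in your result.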